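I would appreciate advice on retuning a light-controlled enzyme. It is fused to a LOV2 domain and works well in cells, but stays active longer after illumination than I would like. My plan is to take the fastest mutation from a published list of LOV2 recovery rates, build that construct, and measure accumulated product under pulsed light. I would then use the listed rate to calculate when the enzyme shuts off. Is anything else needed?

You first need to establish that the mutant is still a switch. In yeast, the LOV2–Cre fusion LiCre often becomes active in the dark when given either fast or slow recovery mutations, possibly through destabilization of the dark fold. A mutation can also abolish the light response. Experience is not uniform across labs, so find out how your own fusion behaves.

1. Build several candidates, so that one failure does not end the project.

2. Grow each beside the parent for the same time at the same temperature, with and without your intended pulses. Protect the dark samples from ambient light.

3. Report dark product as its own result. Eliminate variants with more background than your experiment tolerates, and those that light fails to activate. Give this step the most care, since product measured only under light can make a leaky enzyme look excellent.

4. Run the survivors and the parent at pulse periods of 10 and 60 seconds, illuminating for 10–50% of each period. Low output on one schedule could mean either quicker shutoff or a weaker enzyme. A quicker variant should fall behind when light is sparse and approach the parent as the lit fraction grows. A deficit that persists points toward weaker activity.

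5. If you need a number, fit the deactivation rate and maximum reaction rate separately for both mutant and parent. For a recombinase, repeat the fit with one, two, three and four active subunits required, and compare the mutant-to-parent ratios.

Use that fit for your timing. The large acceleration listed for T418S in isolated LOV2 corresponds to at most about a doubling of LiCre's inferred deactivation rate, although those values come from different assays.

Adopt the candidate that combines acceptable background with the shutoff you need. Failing that, stay with the parent and change the illumination schedule.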